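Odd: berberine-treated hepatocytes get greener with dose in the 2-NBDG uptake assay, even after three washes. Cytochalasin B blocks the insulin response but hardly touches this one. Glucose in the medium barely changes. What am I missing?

You're most likely measuring berberine itself. It accumulates in cells, especially in mitochondria, survives washing, and fluoresces green to yellow, overlapping 2-NBDG. That would explain a dose-dependent signal that resists cytochalasin B with little glucose consumption.

The quickest test is to repeat the berberine series with and without 2-NBDG, using identical washes and settings. Include vehicle and insulin, each with and without cytochalasin B.

- If the increase is just as large without 2-NBDG, berberine accounts for it. Under the microscope, expect mitochondrial fluorescence, with more cytoplasmic and nuclear staining at higher doses.
- If extra signal requires 2-NBDG but resists cytochalasin B, suspect leaky cells or entry independent of glucose transporters, which is a known weakness of this probe. Check morphology and LDH release, and drop any toxic doses.
- If extra signal requires 2-NBDG and is blocked by cytochalasin B, there may be a real transport effect underneath, worth confirming by another method.

Subtracting matched berberine blanks is reasonable when they are a small part of the total, but unreliable when they dominate. More washing is unlikely to help, and the spectra are broad enough that changing filters may not either.

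For the real measurement, I'd switch to tritiated 2-deoxyglucose, or a luminescent 2-deoxyglucose-6-phosphate assay if you can't use isotopes. Start with about ten minutes of uptake in glucose-free buffer, use cytochalasin B to define background, and normalise to protein. With the kit, spike berberine into a standard to check for interference. Hepatocyte glucose-6-phosphatase can undo the trapping, so keep uptake short and check that it is linear.

The flat medium glucose doesn't rule out a metabolic effect, since modest consumption is hard to see against 25 mM and hepatocytes also release glucose. Try 5.5 mM in a smaller volume over 12 to 24 hours. If these are primary cells, glucose output from lactate and pyruvate may be more informative, as berberine suppresses gluconeogenesis.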